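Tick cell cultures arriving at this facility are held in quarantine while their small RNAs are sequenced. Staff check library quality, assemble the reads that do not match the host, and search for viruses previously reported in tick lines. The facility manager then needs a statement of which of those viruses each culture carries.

Viral small RNAs arise when cells process viral RNA, and a resident virus may escape that processing. This occurs in mosquito cultures; its frequency in tick cells is uncertain.

1. Mark viruses without reads as undetermined, because even excellent libraries can miss infections.
2. Test each arriving stock by RT-PCR, or PCR for DNA viruses, because infected stocks of one line can differ in their small RNA output.
3. Include two targets per virus, a host gene, a positive and a blank, to expose failed or contaminated reactions.
4. Report confirmed positives as infected, since amplification does not depend on host silencing.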